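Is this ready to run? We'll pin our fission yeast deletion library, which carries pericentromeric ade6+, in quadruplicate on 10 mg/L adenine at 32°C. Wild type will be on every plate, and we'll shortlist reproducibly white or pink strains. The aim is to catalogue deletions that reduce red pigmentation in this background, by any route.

Yes, although collecting intermediate scores from a visible trait can be risky. Whenever the trait substitutes for a hidden process, other influences on it become false hits. In silencing screens this probably explains the poor yield from pinks, and there I would take the upper two of four growth classes without adenine, whatever the colour.

That problem requires a gap between what you score and what you want, and you have none. A deletion that makes colonies paler while leaving silencing intact belongs in your catalogue. Pour the low-adenine plates, compare each strain with its own plate's wild type, and keep both the whites and the pinks.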